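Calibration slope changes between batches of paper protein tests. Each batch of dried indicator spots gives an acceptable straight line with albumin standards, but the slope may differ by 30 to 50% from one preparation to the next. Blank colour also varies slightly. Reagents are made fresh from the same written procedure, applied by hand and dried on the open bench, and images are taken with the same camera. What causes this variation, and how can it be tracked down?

The likeliest cause is variation in how much dye and buffer end up in the area being measured. Hand application and open bench drying change spot size and how much dye migrates to the rim, with humidity and draughts differing each day. Use a fixed pipetted volume on punched discs or within wax rings, dry them on a mesh under fixed conditions, such as 37 °C for 30 minutes, and store them dark with desiccant.

Next comes reagent pH. These indicators are used close to their colour transition, so a shift of 0.1 or 0.2 units can alter both blank and slope. Measure the aqueous buffer with a calibrated meter, and make larger stocks to reduce weighing errors. Keep ethanolic dye tightly capped and check that it has fully dissolved.

The variation may also come from the calibration itself. Freshly made albumin standards can differ, so freeze single use aliquots from one stock. The same camera can also give different readings unless exposure, white balance, lighting and reading time are fixed. Include a grey reference in every image.

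To locate the problem, first test spots from several batches side by side, with one set of standards in one photograph. If the slopes now agree, suspect the standards, imaging or conditions on the day of testing. If they still differ, the spots are responsible, although age may contribute. Then make three independent reagent preparations and apply them all in one session, and separately apply one preparation on three different days. Differences in the first set implicate the solutions, while differences in the second implicate application or drying. Triplicates of a blank, a middle and a high standard are enough.

Photograph the dry spots too, since uneven intensity or rings suggest deposition, whereas a shifted hue suggests pH. Until the slopes agree to around 10 to 15%, calibrate each batch and check it with an independent control.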